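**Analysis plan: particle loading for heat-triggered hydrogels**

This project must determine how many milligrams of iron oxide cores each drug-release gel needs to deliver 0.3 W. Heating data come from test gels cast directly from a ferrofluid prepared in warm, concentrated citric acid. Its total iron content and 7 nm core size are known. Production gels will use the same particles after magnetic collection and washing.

Most analysts would scale from power per total iron. However, perhaps half that iron is etched material that barely heats and that washing can remove, so production gels could deliver double the intended power.

We will instead measure frozen aliquots of both original and washed fluids, subtract diamagnetic backgrounds and extrapolate high-field moments to zero field. Each intercept divided by bare-core magnetization, approximately 50 A·m²/kg, gives that aliquot's magnetic oxide mass. Required loading will equal 0.3 W divided by test-gel power per gram of magnetic oxide. Total iron will provide a cross-check.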